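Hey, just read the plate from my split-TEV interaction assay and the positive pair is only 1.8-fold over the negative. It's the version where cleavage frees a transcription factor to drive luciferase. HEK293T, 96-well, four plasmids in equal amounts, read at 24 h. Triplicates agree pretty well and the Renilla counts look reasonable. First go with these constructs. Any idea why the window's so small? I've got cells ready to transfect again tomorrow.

My best bet is high background from too much DNA, since overexpressed TEV halves can reassemble without a real interaction. Compare your negative's raw firefly counts with reporter-only wells, adding those tomorrow if needed.

1. If the negative is far above reporter alone and needs both halves, it's self-assembly. Try 1, 3 and 10 ng of each fusion per well, with about 25 ng firefly reporter, 2 to 5 ng Renilla and empty vector to 100 ng.
2. If the construct carrying the transcription factor gives high signal without the other half, it's leaking. Cut that plasmid five- to twentyfold, and consider a weaker promoter or better membrane anchor.
3. If both pairs sit near reporter alone, the positive is weak. Read a duplicate plate at 40 to 48 h, and add the ligand if the interaction needs one.

Tomorrow I'd run that titration for both pairs, plus reporter alone, the transcription factor construct with reporter, and the same with full-length TEV. Full-length TEV shows your ceiling, and if it barely helps, check the cleavage site and that the reporter matches the transcription factor.

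Choose the dose by fold change, even if counts fall. If none works but full-length TEV does, check both fusions by western, then swap the halves between partners or lengthen the linkers.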